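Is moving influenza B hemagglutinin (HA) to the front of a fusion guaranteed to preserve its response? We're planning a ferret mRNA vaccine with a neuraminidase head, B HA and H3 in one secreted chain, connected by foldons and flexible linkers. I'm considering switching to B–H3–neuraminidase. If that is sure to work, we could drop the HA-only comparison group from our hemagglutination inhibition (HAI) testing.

No. Make the switch, but keep the group.

Your original layout is risky because an antigen in front of B HA can weaken B HAI titers, sometimes taking the next HA's titers down too. Foldons and generous linkers don't reliably prevent this. The effect is known in mice with one Victoria strain, and its cause is unsettled. Moving the added antigen to the C-terminus avoids the losses when that antigen is a SARS-CoV-2 receptor-binding domain. With ferrets and neuraminidase, it is a sensible first design that still needs testing.

Place B HA immediately after the signal peptide, followed by H3 and neuraminidase. Check secretion, assembly and recognition by conformation-sensitive antibodies, without treating good results as a promise of good titers. Then immunize alongside the B–H3 control at comparable HA doses. Measure post-boost HAI against both strains and test the neuraminidase response as well, since it now has a different neighbor and junction.

Accept the fusion if you can rule out a meaningful HAI loss and the neuraminidase response is adequate. Otherwise, give neuraminidase its own mRNA and retest.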